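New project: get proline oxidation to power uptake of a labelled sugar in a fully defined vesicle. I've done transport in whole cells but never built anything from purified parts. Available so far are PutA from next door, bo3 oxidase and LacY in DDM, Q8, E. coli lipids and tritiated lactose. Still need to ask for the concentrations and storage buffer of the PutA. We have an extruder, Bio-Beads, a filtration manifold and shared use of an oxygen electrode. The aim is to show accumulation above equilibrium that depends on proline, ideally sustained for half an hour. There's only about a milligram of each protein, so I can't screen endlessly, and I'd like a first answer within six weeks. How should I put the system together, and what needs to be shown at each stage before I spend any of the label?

Co-reconstitute bo3 and LacY, then add PutA outside. Start with 10 mg extruded lipid containing 1 mol% Q8 and 100 µg of each membrane protein in 50 mM potassium phosphate, pH 7.5. Use octyl glucoside destabilisation, then Bio-Beads.

In weeks one and two, check PutA's buffer for detergent and show cyanide-sensitive oxygen uptake with 20 mM proline.

By week four, show that proline makes the interior alkaline using entrapped pyranine plus valinomycin. Orientation is your main risk, because bo3 must pump outward. If the interior acidifies, reconstitute by octyl glucoside dilution instead. Respiration without a gradient could mean that PutA or its detergent causes leaks, so titrate it into vesicles driven by DTT and ubiquinone-1. If their gradient shrinks, use less PutA or try incorporating it before the Bio-Beads. Confirm LacY through proton influx with unlabelled lactose.

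Then filter samples over 30 minutes with 50 µM labelled lactose, including no-proline and LacY-free controls. A CCCP-treated plateau defines equilibrium. Keep everything aerated, or anoxia will end uptake early.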